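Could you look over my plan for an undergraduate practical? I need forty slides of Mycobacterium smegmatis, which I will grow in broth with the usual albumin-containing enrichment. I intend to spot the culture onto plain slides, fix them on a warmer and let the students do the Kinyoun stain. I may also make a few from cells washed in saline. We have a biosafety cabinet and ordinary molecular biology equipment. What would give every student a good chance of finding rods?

Add a UV-C exposure between the warmer and the stain. Broth smears fixed only by heat stay on glass poorly, so a student could stain correctly and still find nothing. UV-C sets the broth's albumin into a film that lasts through staining and presumably anchors the rods. Expect fuller slides with your strain, and confirm that on a pilot batch.

1. Use the culture directly. Standard OADC enrichment supplies about 0.5% bovine serum albumin, so you need no adhesive. For the washed cells, try adding albumin to that concentration, since the film requires it.

2. Spread one drop over a 1 cm circle on each pilot slide. Make them in pairs, and include uninoculated medium to reveal artifacts or carryover.

3. Air-dry, then heat at 65°C for 2 hours. Do not count on fixation to kill the cells.

4. Lay the slides smear side up, without lids, and mask one of each pair with paper. In a crosslinker, start at 10 minutes and about 3.5 mW/cm², which is about 2.1 J/cm². With your cabinet's germicidal lamp, allow 4 hours or more. These settings fix the medium itself, and you may need to adjust them for the best cell retention.

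5. Stain exactly as the class will, and count rods in 100 fields per slide. Compare their color too, especially in any thin suspension, because UV can weaken acid-fast staining.

6. If both members of a pair wash clear, check the lamp's dose and the albumin content, then repeat.

7. Tell the students to expect a hazy smear, sometimes with a darker background and extra debris.

If the masked slides already show plenty of rods, heat will do for this class. Otherwise, prepare all forty with heat followed by UV-C.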